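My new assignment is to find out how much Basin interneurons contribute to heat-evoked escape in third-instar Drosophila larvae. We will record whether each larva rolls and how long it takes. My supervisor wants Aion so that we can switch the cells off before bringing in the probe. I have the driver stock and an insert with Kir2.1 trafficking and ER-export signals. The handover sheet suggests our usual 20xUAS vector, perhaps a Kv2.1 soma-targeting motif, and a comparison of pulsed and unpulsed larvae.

The choice that matters most is expression level. With these signals, 20xUAS Aion can impair escape before silencing begins. The proposed comparison could still be significant, and I would underestimate the Basins' contribution without noticing. Dark leak and protein overload are plausible causes, but neither is proven.

1. I will clone into pUAST-attB, which has 5xUAS. I will use attP2, a workable site that has not been shown to be best. This choice is specific to Aion. For KCR1, I would begin with the validated 20xUAS lines, because nobody has established that 5xUAS works.

2. I will leave out the Kv2.1 motif, since I cannot count on its benefit in mammalian neurons carrying over to larvae.

3. Before any silencing, I will compare retinal-fed, driver-plus-Aion larvae that have had no activating light with driver-only and effector-only controls. If rolling differs, I will first shield them from monitors and room lamps, because a slow channel integrates stray light over minutes. I will then apply closing light and retest. If they remain impaired, I will reduce expression, perhaps through a weaker driver for the same cells.

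4. Once the baseline is normal, I will measure escape before opening, after opening, and after closing. I will start with about 5 seconds of 460 nm light at 8 mW/cm² and close with 595 nm light. GtACR1 under the same driver will show me what an established silencer achieves.

5. I will settle on the lowest tested expression that leaves the baseline normal, inhibits adequately, and allows recovery. If inhibition is weak, I will check retinal and light before adding UAS copies. Any stronger construct goes into the same landing site and gets its own baseline test.

Support for 5xUAS comes from a single neuron type and gives me no general threshold. A weak driver might need more, so my own controls will decide.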